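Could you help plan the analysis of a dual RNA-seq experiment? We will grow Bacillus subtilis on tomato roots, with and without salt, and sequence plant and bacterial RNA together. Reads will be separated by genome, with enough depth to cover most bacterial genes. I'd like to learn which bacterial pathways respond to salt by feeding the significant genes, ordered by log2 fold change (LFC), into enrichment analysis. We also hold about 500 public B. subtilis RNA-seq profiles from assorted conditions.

Put those public profiles to work first. In B. subtilis, significant genes that fluctuate widely across conditions show larger fold changes, so your ordering may partly reflect that general tendency, called transcriptional plasticity (TP). The resulting tilt toward habitually variable pathways is established in M. tuberculosis, and you should check it for your species and mixed libraries.

1. Prepare the public counts. Exclude genes shorter than 150 bp or never expressed, apply trimmed mean of M-values normalization, and convert to RPKM.
2. Exclude genes silent in over 1% of profiles or in the bottom 1% for Shannon diversity of RPKM. Exclude profiles with over 5% of genes silent.
3. Using log2(RPKM + 1), regress gene standard deviation on gene mean with LOESS, span 0.7 and degree 1. Add the average fitted value to each residual to get TP.
4. From the root experiment, take bacterial genes with adjusted P < 0.05 and compute Spearman's correlation of TP with |LFC|. Proceed if it is positive and you have enough genes for stable curves. Otherwise, use your original ordering alone.
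5. For induced and repressed genes separately, regress log10|LFC| on log10(TP) with LOESS, span 0.5 and degree 1. From residual e and that direction's mean fitted value m, calculate sign(LFC) × (10^e + 10^m). Publish the formula, since the conventional 10^(e+m) weights enrichment differently.
6. Confirm that absolute scores are nearly uncorrelated with TP, trying a different span first if a trend persists. This tests only the calculation.
7. Run preranked enrichment twice on these genes, by score and by LFC. At adjusted P < 0.1, classify pathways as gained, lost or consistent.

Nobody has established that the adjusted answer is more accurate, and it could discount an important salt response. If step 4 finds the trend, present both analyses, retain the lost pathways as candidates, and test the gained ones independently.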